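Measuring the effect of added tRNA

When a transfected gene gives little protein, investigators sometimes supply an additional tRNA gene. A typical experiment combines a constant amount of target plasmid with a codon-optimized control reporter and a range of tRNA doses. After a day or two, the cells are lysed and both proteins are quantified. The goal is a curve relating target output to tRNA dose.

The customary analysis divides target by reporter, which is misleading whenever the added tRNA stimulates the reporter too. The apparent response is then too small by the reporter's own fold change.

Inspecting codons cannot exclude this problem. In HEK293 cells, the scarce tRNA-Thr(UGU) boosts optimized GFP whose threonine codons are almost all assigned to a different tRNA. Broader reading by a modified wobble uridine is one possible explanation, although it rests on analogy with yeast.

Build the curve using total protein, or an endogenous protein shown to track it. Express each target measurement per unit of this loading signal, and divide by the zero-dose value. Draw a second curve for the reporter in exactly the same way. Average separate transfections, and assay plasmid uptake if delivery might differ systematically.

Not every scarce tRNA has this effect, and its reach beyond this example is uncertain. Test your own combination by titrating the tRNA with the reporter but no target. Accept the reporter as a denominator only when its curve is level.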